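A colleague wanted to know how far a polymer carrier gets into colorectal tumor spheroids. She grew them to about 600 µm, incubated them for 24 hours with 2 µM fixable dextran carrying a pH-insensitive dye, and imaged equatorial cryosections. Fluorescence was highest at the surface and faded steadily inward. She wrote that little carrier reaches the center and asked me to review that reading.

A depth profile reflects both how much probe arrives and how much stays. With pH-low insertion peptide (pHLIP) variant 3, a day at 2 µM lets acid-dependent retention outweigh limited penetration in large, minimally necrotic spheroids, giving a moderate rim, a trough, and a much brighter core. Her probe, however, is dextran, which has no acid-triggered membrane insertion. Her usual reading therefore stands. She should subtract background, plot intensity against depth, and report the distance at which the signal falls to half its surface value.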